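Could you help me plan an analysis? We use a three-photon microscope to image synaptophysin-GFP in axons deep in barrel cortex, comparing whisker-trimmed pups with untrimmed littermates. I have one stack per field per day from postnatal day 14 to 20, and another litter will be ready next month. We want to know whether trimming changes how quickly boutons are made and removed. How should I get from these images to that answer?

Most people would first align consecutive days and score unmatched puncta as formed or eliminated. That will overestimate both rates. Developing puncta move, split and merge within minutes, and one that relocates gets scored as a loss plus a gain. Large ones move too, so a size filter will not rescue the analysis, while a wider search radius picks up neighbors. If trimming alters mobility, it could even appear to alter turnover.

Use your existing stacks for net change.

1. Find the same volume each day from vessel shadows, and count puncta in 3D with fixed settings, starting with apparent diameters of 0.5–5 µm.
2. Drop sessions with encroaching bone or shifted mean punctum intensity, since both affect detection.
3. Compute D = count/volume and percentage change = 100 × (D₂ − D₁)/D₁, using three-day bins if needed.
4. Plot every field, then compare groups with fields nested within pups. Equal densities can conceal different turnover, so claim only net effects.

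Use the next litter to follow individual puncta.

1. In both groups and at each age, take a stack every 30 seconds for up to 30 minutes.
2. Track in 3D, initially calling steps above 0.1 µm/s movement. Confirm that stationary puncta jitter less than this.
3. Separate small from large puncta with a Gaussian mixture fitted to diameters, and give each class's moving fraction over a fixed window.
4. For those that move, give speed, path length/movie duration and net displacement/movie duration.
5. Give splitting and merging separately as 100 × events/(puncta × minutes).

The evidence for this mobility is narrow, and the size of the daily error is unmeasured, though it is probably greatest in your youngest pups. Your movies will show how mobile your own puncta are. You would also need a postsynaptic label to call them synapses.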